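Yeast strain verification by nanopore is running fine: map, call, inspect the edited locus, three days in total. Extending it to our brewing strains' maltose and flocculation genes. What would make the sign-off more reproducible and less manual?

Replace inspection with a scripted pass, review or fail report against each strain's own baseline assembly. Simple mapping to S288C will mislead here, because MAL loci are duplicated, subtelomeric and variable between strains, while FLO genes contain long tandem repeats and resemble one another.

Build each baseline once from a trusted stock, aiming for at least 60x and a read N50 above 20 kb. Record the targets and their unique flanks in a BED file, including AGT1 and, for lager strains, MTT1 and Lg-FLO1. Assemblies can collapse copies in polyploid strains, so keep the baseline reads for comparison too.

Then run minimap2, mosdepth, Clair3 and Sniffles2 in a Snakemake or Nextflow workflow with fixed versions and basecalling model. Report copy number from normalised depth, FLO repeat lengths from spanning reads, and coding changes as allele fractions, since diploid genotypes will not fit. Where copies are indistinguishable, report the family total.

As a starting rule, pass a locus with at least 20 spanning reads and no change beyond the variation among three replicate baseline extractions. Only flagged loci need IGV. Test the rules blind on past runs and a few strains with known differences, and keep a small fermentation and settling test if the sign-off implies performance, because intact genes do not guarantee expression.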